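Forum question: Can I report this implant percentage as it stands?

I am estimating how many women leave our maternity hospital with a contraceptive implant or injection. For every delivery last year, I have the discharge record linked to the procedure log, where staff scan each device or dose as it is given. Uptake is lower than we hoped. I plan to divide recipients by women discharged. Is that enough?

Best answer: Women answering an open question often omit modern methods, so naming each one can add as much modern use as traditional use, or more, sometimes doubling implant and injectable reports. Evidence for that is mixed, and anyone interviewing should check it locally.

Your counts come from scans made at administration, so nobody had to volunteer anything and that undercount cannot arise. Go ahead and divide recipients of each method by all women discharged. Report the result, unadjusted, as uptake before discharge.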